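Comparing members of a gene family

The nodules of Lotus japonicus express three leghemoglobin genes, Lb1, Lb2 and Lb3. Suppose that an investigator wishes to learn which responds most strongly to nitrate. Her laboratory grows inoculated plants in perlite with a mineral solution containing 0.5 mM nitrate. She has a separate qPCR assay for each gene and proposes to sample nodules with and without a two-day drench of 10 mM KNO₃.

Her most consequential choice is what the undrenched plants receive. Leghemoglobin expression responds to concentrations of nitrate that leave nodulation intact. After two days at 0.5 mM, expect Lb1 to lose somewhat over half its transcripts, Lb2 about half, and Lb3 about a third. Such a background conceals the most repression in the most sensitive gene, distorting the very ranking she wants.

The sound procedure is to supply nitrogen-free solution for the four weeks following inoculation. During the final two days, controls continue unchanged, while other groups receive 0.5 mM KNO₃, 10 mM KNO₃ or 10 mM KCl. All are picked on one day, because Lb1 also declines steeply with nodule age. For each gene, normalized control expression is then divided by normalized treated expression. The KCl ratio should be near one.

These rough sizes apply to brief exposure, and prolonged feeding needs its own test group. Mutants unable to fix nitrogen may still require a little nitrate, in which case the result should be described as a comparison of low with high supply.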